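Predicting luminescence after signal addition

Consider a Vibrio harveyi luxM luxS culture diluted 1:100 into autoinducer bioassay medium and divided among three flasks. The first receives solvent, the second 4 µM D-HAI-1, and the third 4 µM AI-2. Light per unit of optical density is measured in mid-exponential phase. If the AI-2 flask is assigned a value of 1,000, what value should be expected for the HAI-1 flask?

The usual first guess is several hundred, but a better estimate is about 1. Predict by listing every signal present at read time. This flask lacks AI-2, and the cells' own CAI-1 builds up mainly near stationary phase, so two largely empty receptors keep light repressed through the shared relay. The same HAI-1 can nevertheless double the response to low AI-2, and strong overnight responses may reflect HAI-1 plus accumulated CAI-1. That explanation is unproven and laboratories' findings differ, so check your strain with early and late readings.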